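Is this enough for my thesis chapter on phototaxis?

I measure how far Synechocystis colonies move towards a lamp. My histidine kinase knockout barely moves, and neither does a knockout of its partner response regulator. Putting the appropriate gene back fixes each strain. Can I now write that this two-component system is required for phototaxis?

Best answer: Not yet. Delete both genes in one strain. Each current mutant keeps an unpartnered protein that might itself hinder movement, and complementation would cure that too. How commonly this happens is unknown, so test it.

Assay the double beside the wild type, both singles and the double with both genes restored. A rescuable defect in the double supports "required". If its confidence interval excludes a meaningful loss of movement, the system is dispensable under your conditions. Until then, write only that losing either gene impairs phototaxis.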